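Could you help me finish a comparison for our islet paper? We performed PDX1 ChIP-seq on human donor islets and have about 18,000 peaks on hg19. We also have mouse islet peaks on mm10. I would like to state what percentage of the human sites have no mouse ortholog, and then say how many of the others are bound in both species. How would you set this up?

Your first number needs the most care. I would base it on two alignments, because liftOver by itself, however lenient, leaves out many peaks that an independently built alignment can place.

Start by getting human-to-mouse chains and Ensembl's EPO alignment for mammals. Move both peak lists onto the assemblies that your EPO release uses, and choose chains to match. Ordinary liftOver is fine for those within-species conversions.

Next, send all your human peaks down both routes. Use minMatch 0.1 for the chains, and accept an EPO hit whenever at least one base pairs with a mouse base. Join the results by peak identifier, since equal totals can hide different misses. Count the peaks absent from both lists of hits and divide by your total. That is the fraction to publish as not alignable by either method.

Before trusting the additions, see that the routes agree where both succeed and that some rescued peaks sit between the expected genes. Finally, intersect the placed regions with your mouse peaks. Overlaps are conserved sites, and the rest belong in their own "alignable but unbound" category.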